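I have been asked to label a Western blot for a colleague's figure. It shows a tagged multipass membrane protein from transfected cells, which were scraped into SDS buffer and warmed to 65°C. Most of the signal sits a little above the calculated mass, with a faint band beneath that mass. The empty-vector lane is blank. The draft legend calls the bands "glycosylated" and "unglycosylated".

If I approved that legend quickly, I could be calling an aggregate the mature protein and calling the real glycosylated monomer sugar-free. Multipass proteins bind SDS atypically and can run below their calculated mass with their glycans attached. Direct SDS extraction with heat, even 65°C, can convert most of the monomer into a crisp band only about 25% higher. It needn't smear or run at twice the size, and the empty-vector lane would be blank either way.

What I need most is a gently prepared sample for comparison.

1. I'll freeze-thaw the cells with protease inhibitors and collect membranes at 100,000 g for 30 minutes at 4°C.
2. I'll extract them overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors, spin again and save the supernatant.
3. I'll add reducing SDS sample buffer and leave it overnight at room temperature. It never goes in the heat block.
4. I'll load it next to the same cells prepared my colleague's way. Any band that gains in the harsh lane while a lower one fades is probably aggregate. This sets my size cutoff, since the 25% figure is too thinly supported to borrow.
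5. I'll hold mild extract at 37°C and sample from 0 to 2.5 hours. Aggregates should build up.
6. Only then will I use Endo H and PNGase F, on mild extract denatured at 37°C. I need a mock digest because the incubation can itself cause aggregation. Aggregates can carry glycans too, so a shift won't prove a band is monomer.
7. I'll check the full-length candidate with antibodies to both ends or mass spectrometry, and against endogenous protein if available. Smaller bands seen mainly from one end may be real cleavage products.

This comparison changes detergent and temperature together, so it won't say which is responsible, or what an aggregate contains. If the upper band survives gentle handling unchanged, it may be a real modification. For now, the legend will say "putative" and give the extraction conditions.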